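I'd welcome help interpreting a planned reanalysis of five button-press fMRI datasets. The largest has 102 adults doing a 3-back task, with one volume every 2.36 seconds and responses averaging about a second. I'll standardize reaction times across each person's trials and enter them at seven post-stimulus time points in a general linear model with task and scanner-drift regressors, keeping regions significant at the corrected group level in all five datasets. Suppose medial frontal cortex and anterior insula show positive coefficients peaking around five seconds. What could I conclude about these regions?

I'll follow the reaction times from the button press to the coefficient. Each contains trial-to-trial variation plus slower changes from practice or fatigue. Standardising removes each person's mean and scale but keeps those trends, so could they pair up with a drifting brain signal? The drift regressors absorb gradual signal changes whatever their origin, leaving the reaction-time coefficients to be estimated mainly from faster variation. Any leftover trend would have to align in all five datasets, and it would tend to offset all seven time points together. It would not readily produce a rise and fall peaking at five seconds, so I consider this explanation unlikely.

Next, the neural activity passes through a slow vascular response and is sampled every 2.36 seconds. I don't need to resolve a one-second response directly, because a few hundred extra milliseconds of activity changes the size of a BOLD response lasting many seconds. Seven samples cover about fourteen seconds, enough to capture it. What gets lost is the distinction between stronger activity and equally strong activity that lasts longer, since both give nearly the same curve. That limits the interpretation without undermining the association.

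Finally, the coefficient collects whatever accompanies slow responses, including harder trials, errors and lapses of attention. These could contribute appreciably in both regions, so I would model trial type and accuracy before claiming an effect independent of them.

I would conclude that medial frontal cortex and anterior insula show larger BOLD responses on trials when a person responds more slowly, consistently across these five tasks and with ordinary haemodynamic timing. That supports a task-general relationship with reaction time, compatible with longer engagement or greater effort. It does not show that these regions cause the slowing or perform a particular control function.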